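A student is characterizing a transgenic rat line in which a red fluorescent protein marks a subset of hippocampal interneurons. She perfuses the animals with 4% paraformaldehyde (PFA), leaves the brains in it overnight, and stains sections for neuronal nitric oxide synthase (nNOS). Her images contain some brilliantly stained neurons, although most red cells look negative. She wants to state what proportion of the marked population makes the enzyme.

**1. Why might her images give the wrong proportion?**

Fixation in 4% PFA can conceal nNOS, probably by masking epitopes. Rich sources still shine while weaker ones vanish. In mouse hippocampus, roughly half the detectable cells can be lost. That estimate rests on little evidence, so she must check it in rats.

**2. How should she prepare the next brains?**

She should drop to 1% PFA in 0.1 M phosphate buffer, pH 7.4, and fix briefly, with no 4% perfusion. Merely cutting the overnight step may not help. As an untested pilot, she can immerse fresh blocks at 4°C for one, two or four hours, wash promptly, and adopt the shortest time that preserves structure and fluorescence throughout. Tissue fixed at 4% belongs in the same staining run.

**3. What should she report?**

For each rat, she should give 100 × red nNOS-positive somata / all red somata, together with the fixation. This is a minimum, since some neurons stain only in their processes. Thin confocal planes are needed because light fixation also reveals nNOS in neighboring pyramidal cells.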